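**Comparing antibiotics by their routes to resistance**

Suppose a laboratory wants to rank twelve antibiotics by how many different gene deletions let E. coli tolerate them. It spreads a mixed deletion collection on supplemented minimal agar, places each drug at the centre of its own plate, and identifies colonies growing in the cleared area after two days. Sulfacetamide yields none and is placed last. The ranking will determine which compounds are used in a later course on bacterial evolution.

The usual practice is to read every plate once the lawn is complete, but this confuses slow growth with absence. Sulfonamide-resistant mutants may remain partly inhibited for days after the lawn finishes, even when they grow normally without drug. Leave sulfacetamide unranked until its plates have incubated for seven days alongside parent-only controls, then identify the colonies and rebuild the ranking. Two days generally suffices for other classes. The week is a working endpoint from one species and medium, so check through repeated counts that the excess over controls has stopped rising.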